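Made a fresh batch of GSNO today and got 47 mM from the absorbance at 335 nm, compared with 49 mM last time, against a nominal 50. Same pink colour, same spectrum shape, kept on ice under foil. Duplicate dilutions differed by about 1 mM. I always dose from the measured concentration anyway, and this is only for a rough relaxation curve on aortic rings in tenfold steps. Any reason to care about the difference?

No, go ahead and use it. The batches differ by about 4%, which is close to the scatter in your duplicate dilutions, and 94% of nominal is a perfectly ordinary result for GSNO. The unchanged colour and spectrum are reassuring too.

Dosing from the measured concentration already takes care of the difference. Even uncorrected, it would shift your curve by less than 0.02 log units, which you could never see with tenfold steps and normal variation between rings.

Keep it cold and dark as you are, and make the working dilutions just before use, since dilute GSNO is more vulnerable to trace metals in the buffer.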